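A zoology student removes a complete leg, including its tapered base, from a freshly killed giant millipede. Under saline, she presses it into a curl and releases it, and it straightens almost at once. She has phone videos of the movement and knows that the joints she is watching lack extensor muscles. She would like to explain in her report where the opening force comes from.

Bending reduces the space inside a joint. If the narrow base, the coxa, retains hemolymph, pressure rises. Thus opening torque = elastic torque + pressure torque, even without a body, and her videos cannot separate them.

To eliminate the second term, she should remove the coxa and repeat the bend, then test one joint with both neighboring segments cut open halfway along. Continued fast extension supports elasticity. Slowing to seconds, followed by a motionless isolated joint, suggests local hydraulics. This evidence is qualitative and cutting damages tissue, so confirmation needs torque measurements at controlled pressures.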